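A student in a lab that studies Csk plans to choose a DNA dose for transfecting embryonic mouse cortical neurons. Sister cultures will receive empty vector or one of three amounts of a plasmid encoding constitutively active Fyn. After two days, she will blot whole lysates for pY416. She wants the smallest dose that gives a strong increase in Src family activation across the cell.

Question 1. When does a lysate blot overlook a change in these kinases?

It does so after Csk knockdown in cultured cortical neurons. That treatment has little effect on overall pY416 but increases the proportion co-purifying with surface proteins. Seeing the change takes surface biotinylation, lysis without SDS, and comparison of the streptavidin pull-down with its input.

Question 2. Which detail decides whether this student needs that procedure?

Her plasmid encodes constitutively active Fyn, and none of her cultures is being depleted of Csk. Active Fyn drives pY416 up strongly in whole lysate, so the response she wants is directly visible. It also raises the pull-down signal, which means that a pull-down-to-input ratio would cancel the very increase she is trying to measure.

Question 3. How should she choose her dose?

She should follow her original plan. She loads equal protein from replicate cultures, keeps the bands below saturation, and normalizes pY416 to a loading control. She then picks the lowest dose that consistently gives a strong rise over empty vector.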